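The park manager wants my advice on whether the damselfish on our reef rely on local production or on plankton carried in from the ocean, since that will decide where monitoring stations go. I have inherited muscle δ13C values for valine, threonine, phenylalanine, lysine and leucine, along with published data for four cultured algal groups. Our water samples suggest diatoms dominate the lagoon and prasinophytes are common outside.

My advice hangs on telling diatoms from prasinophytes, and the fish data omit isoleucine, which that distinction needs. Lysine could have been spared. Simply classifying on the shared columns might scatter fish between both labels, and I would mistake that for mixed feeding and misplace the stations.

Only one culture library supports this concern, so I will check before paying for reruns. I will fit linear discriminants to the cultures with and without isoleucine, each time subtracting every sample's mean over the panel in use. The number to watch is how often those two groups swap labels under cross-validation.

If they swap often, I will request isoleucine measurements, because pooling them would leave the manager's question unanswered. Alternatively, since she really cares about habitat, I could train on zooplankton of known lagoon and ocean origin, combining centred carbon values with phenylalanine and lysine δ15N, measured in the fish too. Nitrogen alone could confuse reef and deep feeding. Until one route validates, I will recommend no stations on isotope grounds.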